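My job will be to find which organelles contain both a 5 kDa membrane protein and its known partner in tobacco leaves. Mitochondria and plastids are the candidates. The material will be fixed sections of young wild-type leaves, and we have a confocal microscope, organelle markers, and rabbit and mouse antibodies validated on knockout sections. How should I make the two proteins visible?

Any antibody I use will dwarf the smaller protein, and a bulky passenger can interfere with the contacts that deliver its carrier. That is probably why reciprocal split-YFP pairings can shine at different organelles, and why such experiments need both pairings against every marker, both termini and an expression series.

But diversion requires the label to be attached while the protein can still travel. These are wild-type proteins, made at native levels and fixed in place before any label arrives. There is no journey left to disturb.

I'll do ordinary double immunofluorescence, with the usual staining controls, and score both proteins against the organelle markers.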